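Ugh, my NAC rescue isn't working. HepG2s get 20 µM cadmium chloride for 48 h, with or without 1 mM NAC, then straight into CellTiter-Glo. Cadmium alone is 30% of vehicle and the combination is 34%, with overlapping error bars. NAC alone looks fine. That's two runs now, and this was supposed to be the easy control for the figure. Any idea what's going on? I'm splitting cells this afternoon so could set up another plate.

My best bet is too little NAC for a fairly harsh cadmium exposure. In order, I'd suspect:

1. The dose or timing is off. Rescues commonly use 2 to 5 mM NAC, added 1 to 2 h before cadmium and left in.
2. The NAC has oxidised, as it does in stored solutions and warm medium. Make it fresh, adjust the stock to pH 7.4, and renew the medium and treatments in all wells at 24 h.
3. The injury is too severe to rescue. Aim for 50 to 60% of vehicle with less cadmium or a shorter exposure.

Seed two plates this afternoon. Tomorrow, cross 0, 5, 10 and 20 µM cadmium with 0, 1, 2.5 and 5 mM fresh NAC in triplicate, pretreating for 2 h. Read one at 24 h and the other at 48 h, checking the cells by eye first. Rescue at 1 mM under your original exposure implicates NAC handling or timing, rescue only at higher NAC means dose, and rescue only at milder exposures means severity.

If nothing works, try glutathione ethyl ester, or test whether depleting glutathione with BSO worsens toxicity. NAC also binds cadmium, so if the figure claims oxidative stress, back it up with a ROS measurement or Trolox rescue.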